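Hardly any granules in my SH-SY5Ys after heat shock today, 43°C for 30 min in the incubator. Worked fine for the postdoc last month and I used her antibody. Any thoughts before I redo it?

My best bet is that the cells never reached 43°C. Air transfers heat slowly, so medium in a plastic plate can spend most of those 30 minutes warming up. Ask the postdoc whether she used a water bath or preheated medium.

In order of likelihood, I'd address these:

1. The heating was too gentle. Swap in medium prewarmed to 43°C and put the sealed dish in a 43°C water bath, with HEPES to hold the pH. Check a dummy dish with a thermometer.
2. The granules dissolved before fixation. They can start clearing within minutes of cooling, so have 4% paraformaldehyde ready and fix immediately, skipping the washes.
3. The cultures differed. Match her passage and differentiation state, and aim for 60 to 70% confluence. Use cells that haven't been heated before, and pipette gently, because stressed SH-SY5Ys lift easily.
4. The staining failed. If the marker is G3BP1 and you see clear, diffuse cytoplasmic signal, this is unlikely. Otherwise, check the secondary and try a fresh aliquot.

On the redo, heat coverslips for 30 and 60 minutes, alongside an untreated one and one given 0.5 mM sodium arsenite for 45 minutes. If only arsenite works, heating is the problem, so try 44°C. If arsenite fails too, try another granule marker, then thaw fresh cells.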